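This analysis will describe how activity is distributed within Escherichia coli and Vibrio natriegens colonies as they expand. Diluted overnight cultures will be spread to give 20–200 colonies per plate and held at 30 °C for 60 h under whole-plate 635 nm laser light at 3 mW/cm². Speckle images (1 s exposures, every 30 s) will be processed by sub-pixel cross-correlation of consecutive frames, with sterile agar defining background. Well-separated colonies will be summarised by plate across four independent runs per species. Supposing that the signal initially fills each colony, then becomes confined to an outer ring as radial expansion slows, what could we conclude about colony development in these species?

Cross-correlation of speckle frames detects small displacements of scattering material, such as those produced when growing cells push their neighbours. Signal above sterile agar will therefore be read as physical activity, and its loss will not be taken to mean cell death.

Continuous illumination deserves a thought, since the dose reaches roughly 650 J/cm² over 60 h. However, these unpigmented bacteria absorb red light weakly, and 3 mW/cm² should cause little heating. Light damage would also fit the pattern poorly, because the rim keeps growing under the same illumination.

Nutrient supply explains the sequence well. A small, thin colony is fed throughout, but as it enlarges, the agar beneath its centre is depleted and waste accumulates, while the edge still meets fresher medium. Depletion of the surrounding agar then slows expansion too.

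If the pattern recurs across the four runs, we will conclude that both species pass from colony-wide activity to growth concentrated at the margin, leaving a relatively quiescent interior as they mature.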